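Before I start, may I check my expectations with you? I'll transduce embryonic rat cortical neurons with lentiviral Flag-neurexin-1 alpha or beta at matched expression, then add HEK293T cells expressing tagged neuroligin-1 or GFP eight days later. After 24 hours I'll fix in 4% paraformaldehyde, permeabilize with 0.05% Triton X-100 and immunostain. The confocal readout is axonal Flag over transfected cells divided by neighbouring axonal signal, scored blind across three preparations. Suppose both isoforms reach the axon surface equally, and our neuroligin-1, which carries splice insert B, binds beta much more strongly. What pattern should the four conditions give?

Let's sketch an axon crossing a HEK cell. Neurexin diffuses in the axonal membrane, and neuroligin on the opposing cell traps whatever it binds well. Our ratio measures that local accumulation, with 1 meaning no recruitment.

Suppose we got the isoform preference wrong even though expression matched and the GFP controls were flat. The step those controls can't see is presynaptic assembly. Neuroligin also engages the neurons' own neurexins and can build terminals within 24 hours. Flag-alpha could enter them as a passenger, through its shared cytoplasmic tail or in transport vesicles, which we also stain because we permeabilize. A swollen bouton also simply holds more membrane. These effects could lift alpha above 1 without much direct binding. To erase the difference, though, they would have to overwhelm direct trapping. Beta gets the same passenger contribution, plus capture of its surface pool by abundant neuroligin, so a narrowed gap is much likelier than a lost one.

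Could that abundance instead trap the weak binder just as well? Both isoforms would have to approach saturation at the contact. Overexpression may allow some alpha binding, but insert B strongly disfavours it, and alpha must also compete with endogenous beta. Again, we might get a modest rise, but equality is unlikely.

So we expect one condition to stand out. Beta with neuroligin-1 should give clear enrichment, well above 1. Alpha with neuroligin-1 should be near 1 or modestly higher, clearly below beta. Both isoforms with GFP cells should sit near 1. That pattern supports preferential recruitment of beta, although a small alpha increase would not by itself demonstrate direct binding.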